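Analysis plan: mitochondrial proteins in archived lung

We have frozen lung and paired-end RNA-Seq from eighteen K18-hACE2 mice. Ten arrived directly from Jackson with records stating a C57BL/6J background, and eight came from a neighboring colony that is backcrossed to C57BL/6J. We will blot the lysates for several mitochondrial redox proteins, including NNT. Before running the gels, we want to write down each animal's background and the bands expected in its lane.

No NNT prediction will be entered until that mouse is genotyped, including the ten purchased animals. The records suggest eighteen blank lanes, because C57BL/6J has an Nnt deletion. However, this line's founders were partly SJL/J, which has the intact gene. An entire shipment may carry it, and a backcrossed colony may be mixed.

Using a full-length transcript, we will extract exon 2 and exon 9, confirming that the latter lies within the deletion. We will count raw read pairs with an exact 31-base match to each, once per pair. Gene-level counts would mislead, since the deleted allele is transcribed.

Clear support for both exons predicts full-length NNT and excludes pure C57BL/6J. Plentiful exon 2 without exon 9 predicts no full-length band, although it does not prove purity. We will accept that zero only if half the exon 2 count, multiplied by the exon 9 to exon 2 ratio in comparable carriers, comfortably exceeds five.

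PCR for both alleles will resolve zygosity and weak calls. Until then, either blot result remains plausible for an uncalled animal.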